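Spent culture medium holds most of the fluorinated sugar phosphate made by certain engineered bacteria, possibly because fluoride makes their membranes leak. An analyst who keeps only the cells would judge a working pathway to be inactive.

Skinning a red deer also divides the evidence. Nodules of one parasitic worm come away with the hide, while those of another mostly remain on the carcass, so hide surveys undercount the second. Both routines leave the target in the unexamined portion.

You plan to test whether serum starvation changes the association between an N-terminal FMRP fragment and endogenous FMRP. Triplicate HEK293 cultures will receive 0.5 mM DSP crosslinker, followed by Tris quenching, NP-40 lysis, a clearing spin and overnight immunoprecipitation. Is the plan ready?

This sample also gets divided, so ask where the target goes.

| Case | Examined | Overlooked |
|---|---|---|
| Bacteria | Cells | Medium |
| Deer | Hide | Carcass |
| Lysate | Supernatant | Pellet |

At this dose most of the fragment pellets, probably in crosslinked networks. You would compare leftovers and could miss a real change.

Unlike a carcass, the pellet cannot simply join the survey, because immunoprecipitation needs soluble bait. For this fragment, that means about 1–10 µM DSP, roughly a hundredth of standard doses. Test 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature, since stopping at 50 would miss the window. Blot both fractions from fed and starved cells, and choose the highest dose that leaves both proteins as soluble as they are without DSP.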